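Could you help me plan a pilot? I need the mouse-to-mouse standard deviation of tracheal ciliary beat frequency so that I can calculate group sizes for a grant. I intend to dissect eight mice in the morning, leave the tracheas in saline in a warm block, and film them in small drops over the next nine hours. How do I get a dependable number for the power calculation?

Change the liquid first. Beating stops within six hours in warm saline, so your standard deviation would partly measure deterioration. Dissect, hold and film in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, keeping the bath small, static and at 37.5 °C. The evidence is preliminary, but this preserves frequency for twelve hours comparably to complete medium. Frequency rises by roughly a third in the later hours, which could also inflate your spread. Stagger dissections so that every trachea is filmed after the same delay, then calculate the standard deviation across mouse means.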